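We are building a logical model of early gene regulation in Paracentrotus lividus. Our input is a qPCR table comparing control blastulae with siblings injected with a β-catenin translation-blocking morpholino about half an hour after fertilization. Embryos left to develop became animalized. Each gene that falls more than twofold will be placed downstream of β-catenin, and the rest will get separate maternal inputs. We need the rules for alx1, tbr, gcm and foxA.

First derive what the table measures. Let s(t) be the rate of β-catenin synthesis and T the time of the block. The protein produced after fertilization is

P(T) = ∫₀ᵀ s(t) dt.

Fertilization sets off a burst of translation, so P rises quickly. The morpholino leaves that protein intact. In a simple threshold model, a dependent gene switches on whenever T reaches its required production time, τ. Unchanged expression therefore has two explanations: independence, or τ ≤ T.

In this species, about 20 minutes gives roughly control levels of skeletogenic transcripts, whereas endoderm and other mesoderm need hours. At T = 30 minutes, expect animalized embryos with reduced foxA and gcm but nearly normal alx1 and tbr.

To distinguish the explanations, make T zero:

1. Inject unfertilized eggs, then fertilize them.
2. Raise uninjected and later-injected siblings alongside them.
3. Measure all four genes at about 10 and 15 hours.

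Expect only the egg injection to eliminate alx1 and tbr expression. Once that is confirmed, model them as requiring brief β-catenin production. Your proposed rule would omit a real dependency.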